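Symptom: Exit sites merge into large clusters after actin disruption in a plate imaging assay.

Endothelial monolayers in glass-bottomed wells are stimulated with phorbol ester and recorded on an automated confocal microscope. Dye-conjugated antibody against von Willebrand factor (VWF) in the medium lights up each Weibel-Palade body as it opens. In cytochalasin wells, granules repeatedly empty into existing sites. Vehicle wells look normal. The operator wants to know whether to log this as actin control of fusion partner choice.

Likely cause: The detection antibody and the drug are jointly obstructing cargo release. Actin disruption alone lets fused granules linger for minutes while neighbouring sites stay separate. Adding antibody traps VWF, which probably stalls clathrin-mediated membrane recovery and leaves the granule receptive to further fusion. Normal vehicle wells cannot exclude this, because antibody does little alone.

Remedy:

1. Plate cells expressing fluorescent VWF, so that detection no longer needs antibody.
2. Record vehicle and drug wells, each with and without antibody, at neutral pH. Acidic medium can also obstruct release.
3. Score the fraction of events in which a granule joins one that has already fused.
4. Report drug minus vehicle from the antibody-free wells. Subtract this from the corresponding difference with antibody to obtain the interaction.
5. Confirm in serial electron microscopy sections, gold-labelling external VWF after fixation without permeabilisation. Live counts run lower because emptied granules become invisible.

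Interpretation: Log an increase confined to antibody wells as obstructed release. One that remains without antibody needs another explanation, which could include the drug itself impairing release or retrieval. Evidence beyond phorbol ester is lacking, so repeat the check if you change stimulus.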